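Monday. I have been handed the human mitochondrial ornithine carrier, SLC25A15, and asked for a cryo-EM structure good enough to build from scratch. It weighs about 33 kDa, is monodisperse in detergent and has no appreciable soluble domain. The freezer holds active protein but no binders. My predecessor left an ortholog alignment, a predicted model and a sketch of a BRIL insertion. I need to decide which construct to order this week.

I need rigidity above all, and that BRIL insertion could flex however good the prediction looks. Uncoupling protein 1 shares this fold and has a nanobody against its helix 4–5 loop. If my loop is comparable in length, variable and mutable, I will swap in that whole epitope plus its supporting residues, in register, with no linkers. I will copy TC-Nb4's Fab-contacting residues into the nanobody so I can attach the universal NabFab and its elbow nanobody. With only one precedent, I must check ornithine transport and pilot density in the carrier itself.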